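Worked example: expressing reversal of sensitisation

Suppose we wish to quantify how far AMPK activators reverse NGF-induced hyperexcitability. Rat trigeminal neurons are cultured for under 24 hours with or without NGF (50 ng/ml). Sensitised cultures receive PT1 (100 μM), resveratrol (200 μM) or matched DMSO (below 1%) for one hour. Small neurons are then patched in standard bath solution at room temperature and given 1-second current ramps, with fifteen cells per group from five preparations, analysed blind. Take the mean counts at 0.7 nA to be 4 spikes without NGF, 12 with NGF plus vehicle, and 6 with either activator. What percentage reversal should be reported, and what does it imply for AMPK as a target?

The detail to notice is that spike count depends on voltage-gated sodium channels, and these drug concentrations are high. A compound that blocked the channels directly would reduce firing without any help from AMPK, and resveratrol in particular has many targets at 200 μM.

For direct block to explain the counts, however, the drug would have to be on the channels during the ramps. Here the compounds are a pretreatment, and the neurons are recorded in standard bath solution. Ordinary reversible block fades over seconds to minutes once the drug is removed, and transferring the cells, forming a seal and breaking in take minutes. Changes in phosphorylation, translation or channel trafficking can last much longer. PT1 and resveratrol are also structurally unrelated and activate AMPK by different routes, so both would need to linger on the channels and happen to give the same effect. That is unlikely enough for us to take the counts at face value.

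Reversal is expressed relative to the extra firing caused by NGF:

NGF-induced increase = 12 − 4 = 8 spikes.

Decrease with either activator = 12 − 6 = 6 spikes.

Reversal = 100 × 6/8 = 75%.

Dividing by 12 instead would give 50%, which is the reduction in total firing and includes baseline activity that NGF did not cause. The DMSO-treated cultures are the right comparator because they share both the sensitisation and the solvent.

We report 75% reversal at 0.7 nA for each activator, with a confidence interval that accounts for the fifteen cells coming from five preparations. Treated neurons remain, on average, two spikes above the unsensitised level. Two distinct activators removing most of an established hyperexcitability within an hour supports AMPK as a target for reducing NGF-driven sensitisation of trigeminal neurons.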